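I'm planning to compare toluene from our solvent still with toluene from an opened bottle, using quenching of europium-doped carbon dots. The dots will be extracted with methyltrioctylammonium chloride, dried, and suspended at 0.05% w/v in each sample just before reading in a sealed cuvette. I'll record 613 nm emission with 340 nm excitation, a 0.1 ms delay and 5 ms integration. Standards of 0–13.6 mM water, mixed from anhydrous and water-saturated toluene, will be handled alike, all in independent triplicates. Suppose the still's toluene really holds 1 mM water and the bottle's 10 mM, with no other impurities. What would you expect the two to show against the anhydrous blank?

Water quenches europium by accepting its excitation energy into O–H vibrations, and your delay removes the dots' nanosecond fluorescence while retaining most of the europium emission. Wetter toluene should therefore give less signal.

Settling, aggregation or bleaching could also dim the suspension. To spoil this comparison, though, the drift would have to differ between samples by something approaching the response to 9 mM water. That is unlikely with freshly suspended dots, brief illumination and standards handled alike.

The ammonium salt could also carry in water. At 0.5 mg/ml of solid, even 1% residual moisture adds only about 0.3 mM, shared by the blank and standards. That could blunt sensitivity at the dry end, but wouldn't hide 10 mM.

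I would expect the bottle sample to be clearly quenched and the still sample to lie close to the anhydrous blank, probably slightly below it. If the Stern–Volmer plot is linear, the bottle's I₀/I − 1 should be about ten times the still's. Both fall within your standards and should read near 10 and 1 mM, although whether 1 mM is distinguishable from the blank depends on your calibration slope and scatter.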